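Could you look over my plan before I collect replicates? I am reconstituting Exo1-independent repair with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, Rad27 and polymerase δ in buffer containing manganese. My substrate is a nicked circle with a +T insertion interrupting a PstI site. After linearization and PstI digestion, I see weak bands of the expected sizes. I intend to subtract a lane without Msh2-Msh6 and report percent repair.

Change your blank to a tube lacking only polymerase δ. PstI can nick the insertion-free strand of an unrepaired +T site, and a nearby Mlh1-Pms1 nick opposite completes the break without synthesis. Your proposed blank loses those Mlh1-Pms1 nicks.

1. Digest supercoiled +T substrate with PstI alone. Nicked circles reveal single-strand cutting. If practical, switch to a C-C mispair, which is less affected, though not immune.
2. Pair every complete reaction with a polymerase-free one, keeping Msh2-Msh6, all other proteins, nucleotides and metals unchanged.
3. Calculate 100 × fragments / (fragments + full-length linear DNA). Report both values and their difference. The difference is approximate, since polymerase may repair some molecules counted in the blank.
4. Verify once that endonuclease-dead Mlh1-Pms1 removes the blank's fragments.
5. Test mispair dependence with Msh2-Msh6(F337A), which should abolish repair that requires mispair binding.

Do not subtract the lane without Msh2-Msh6. Removing the complex can increase strand displacement by polymerase δ, and with abundant Rad27 that lane may even exceed your complete reaction. F337A keeps displacement suppressed.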